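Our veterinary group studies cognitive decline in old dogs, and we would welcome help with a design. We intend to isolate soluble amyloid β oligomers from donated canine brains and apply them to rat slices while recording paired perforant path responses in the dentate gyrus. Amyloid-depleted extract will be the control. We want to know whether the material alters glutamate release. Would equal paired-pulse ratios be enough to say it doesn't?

No, you will need to image release. At mouse CA3-CA1 synapses, low doses of synthetic oligomers can increase release with no shift in the ratio. For brain-derived material in another pathway, assume neither that this masking occurs nor that the ratio is reliable.

Block glutamate receptors with NBQX and APV, and label perforant path terminals with 20 µM FM1-43 using 1,200 pulses at 10 Hz. Clear surface dye with 0.2 mM ADVASEP-7 for 15–20 minutes. Then stimulate steadily at 10 Hz, collect frames 15 seconds apart and calculate the half-life of dye loss.

Test for a change in either direction in your slices. Outcomes differ among labs and doses, and release can fall at a few hundred nanomolar.

Ratios recorded with 100 µM cyclothiazide in both arms can add support. Check the drug's own effect after 10 minutes, and keep solvent-only slices running for the same duration.

Make the half-life with intact versus depleted extract your primary endpoint, reading a shorter value as more release and a longer one as less.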